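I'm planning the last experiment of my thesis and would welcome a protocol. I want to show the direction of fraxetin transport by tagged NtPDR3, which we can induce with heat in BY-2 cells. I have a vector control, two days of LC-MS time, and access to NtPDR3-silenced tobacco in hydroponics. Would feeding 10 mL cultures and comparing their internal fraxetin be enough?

No, because the exporting cells can end up with more free fraxetin than your control. The larger change is in stored glycosides. Controls convert upwards of half the compound in an hour, whereas expressing cells hold around five times less glycoside, and most of that gap turns up as free fraxetin outside. You need every form measured in both places.

Start by comparing extracts from fed and unfed cells. Find the conjugates by their mass shifts, 162.053 Da for each hexose, and prepare calibration curves with fraxetin for the parent and fraxin for the glycosides.

Next, equalise the densities of your two lines and give both the heat treatment. Feed 20 µM fraxetin, which is 200 nmol per 10 mL culture, for 60 minutes. Filter and freeze the cells and medium straight away. Extract the cells in acidified methanol, then quantify parent and conjugates in each extract and each medium sample.

For every culture, let C be the total nanomoles in cells and M the total in medium. Check recovery, (C + M)/200, first, as different losses between lines can pass for transport. Then compare retention, C/(C + M). A lower value in the expressing line, with more compound outside, makes export the best reading, although reduced conjugation would also let more escape.

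Your silenced plants supply the independent evidence, so you can skip comparing enzyme activities in lysates. Grow them alongside control plants under iron deficiency, which induces the exporter, and measure coumarins in the nutrient solution and glycosides in the roots. Expect silencing to lower secretion and raise root glycosides.

These measurements won't tell you which chemical form crosses the membrane, so leave that claim out. When the plants and the cell totals agree, conclude in your thesis that NtPDR3 mediates export.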